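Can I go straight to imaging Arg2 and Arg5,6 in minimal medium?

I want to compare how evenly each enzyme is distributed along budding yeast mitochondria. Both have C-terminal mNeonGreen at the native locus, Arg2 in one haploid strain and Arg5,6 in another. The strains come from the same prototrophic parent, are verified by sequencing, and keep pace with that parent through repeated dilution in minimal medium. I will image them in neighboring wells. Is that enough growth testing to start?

Yes, go ahead.

Normal growth of single-tagged strains becomes misleading when it is used to vouch for a cell carrying both tags. C-terminal tags on Arg2 and Arg5,6 can each be harmless yet together make yeast require arginine. That can happen even though Arg5,6 is cleaved and its tag should miss the kinase that binds Arg2, so known contacts cannot establish that a pair is safe. Which pair fails can also change with genotype.

Your tags are in separate strains, so no cell contains both. You have also measured growth of the very strains you will image, in the medium you will use. There is no combination left to validate, and an ordinary imaging protocol will do.

1. Streak both strains and their untagged parent, and start overnight cultures from fresh colonies in your minimal medium. Leave arginine out, because it represses and inhibits its own synthesis.
2. Dilute to about OD 0.1 in the morning and grow to about OD 0.5, so that all cultures are in a similar state.
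3. Let the cells settle in separate glass-bottomed wells coated with concanavalin A, keeping them in the same medium.
4. If you need an outline of the whole network, add a spectrally distinct mitochondrial dye, treating every well alike.
5. Choose exposures that avoid saturation and limit bleaching, then collect z-stacks. Image the untagged parent at the same settings to measure autofluorescence.
6. Subtract background and measure intensity along the mitochondria. Normalize each profile to its mean, bearing in mind that a dimmer signal can look patchier through noise alone.
7. Repeat with independent cultures on other days.

Your existing growth data support the usual reading, which is that each fusion leaves enough pathway activity for normal growth under these conditions.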